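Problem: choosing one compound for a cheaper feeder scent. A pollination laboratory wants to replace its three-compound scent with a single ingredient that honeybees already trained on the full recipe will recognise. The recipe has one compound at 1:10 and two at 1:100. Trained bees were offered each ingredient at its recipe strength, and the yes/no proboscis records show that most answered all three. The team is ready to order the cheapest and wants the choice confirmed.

Likely difficulty: These records cannot show that the ingredients are interchangeable. At recipe strength, even a weakly remembered compound may trigger extension, so the cheapest could fail once the scent is faint.

Remedy: Before ordering, train at least 30 fresh bees on the recipe and test all three ingredients at 1:1000, a tenth of the lowest training concentration. Randomise their order and leave them unrewarded, with briefly rewarded recipe trials in between. Verify in other bees that each can be learnt and discriminated at that dilution.

Among bees that keep answering the recipe, apply Cochran's Q and compare each ingredient with the recipe by McNemar tests, using 0.05/3 for three comparisons. Inspect the proportions and shortlist the ingredient whose response stays closest to the full scent.

If the result is unclear: The best dilution is not well established across odorants or solvents. Dilute further when all three stay high, and try an intermediate strength when all fail. Check the chosen compound at real feeders, and repeat the ranking if the recipe changes.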